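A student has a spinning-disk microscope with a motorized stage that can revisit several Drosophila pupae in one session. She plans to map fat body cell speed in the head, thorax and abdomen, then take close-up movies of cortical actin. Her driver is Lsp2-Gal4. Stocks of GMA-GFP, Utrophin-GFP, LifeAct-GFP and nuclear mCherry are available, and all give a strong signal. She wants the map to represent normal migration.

**Question 1. Which actin label should she choose, and why?**

She should choose LifeAct-GFP, because it does not significantly change the speed of these cells under this driver, whatever its reputation in other tissues. Both alternatives do change speed. Utrophin-GFP slows cells and produces thick bundles, circular internal structures and a dense, persistent meshwork, which probably hinders the contractile waves that propel them. These effects arise in the cell, so a different microscope does not remove them.

**Question 2. GMA-GFP shows none of those structures and has been used in fat body before. Is that enough to justify it?**

No. GMA-GFP perturbs speed too, apparently reducing it, through an unknown mechanism. She could inspect every frame, find nothing wrong and still draw a biased map. Earlier use does not establish that labelled cells move like unlabelled ones. That takes a speed measurement independent of the actin label.

**Question 3. How should she validate her choice?**

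She should express nuclear mCherry under Lsp2-Gal4 with and without LifeAct-GFP, mounting both genotypes in each session until she has about 20 pupae of each. Starting around 16 hours after puparium formation, she should film for three hours at low magnification. Every position needs the same revisit interval, such as 90 seconds, because longer gaps lower measured speed.

Next she should track nuclei in Z projections, repair errors and discard tracks shorter than 90 minutes. Speed is path length over duration, averaged per pupa within each region. For each region, bias is the reporter mean divided by the control mean, minus one, with a confidence interval treating pupae as replicates.

Finally, she should image horizontally moving cells every 30 seconds for 20 minutes, expecting about two rear-peaking waves and a changing meshwork over part of the cortex. She needs both normal dynamics and tolerable bias, since the ranking rests on particular transgenes and nonsignificance does not prove harmlessness.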